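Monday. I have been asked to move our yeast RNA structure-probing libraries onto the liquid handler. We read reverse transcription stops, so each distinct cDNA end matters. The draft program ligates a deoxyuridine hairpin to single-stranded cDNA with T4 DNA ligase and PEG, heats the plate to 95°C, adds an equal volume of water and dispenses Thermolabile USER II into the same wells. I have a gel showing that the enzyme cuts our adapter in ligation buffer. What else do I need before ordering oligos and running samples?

That gel tells me only about free adapter. In a finished, heated ligation I should expect around 90% of the product to stay closed, and a robot will not change that. I would lose rare stops before PCR began, so the program needs a purification break ahead of digestion.

I will make each 20 µL ligation up to 50 µL with water, clean it on silica that holds short single strands, and collect it in 16 µL water. The robot can then dispense 2 µL of 10× CutSmart and 2 µL USER II (1 U/µL) for 15 minutes at 37°C. Another silica cleanup precedes PCR. Losing about a tenth per column is a fair price for opening most hairpins. I will order the deoxyuridine in the stem, since loop positions cut less well.

I cannot assume a plate format performs like spin columns. I will take a defined-length mimic through everything, heating included, and load equal amounts with and without enzyme on a denaturing gel. From the intact ligated band, cleaved fraction = 1 − (treated intensity / untreated intensity). I will measure recovery separately.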